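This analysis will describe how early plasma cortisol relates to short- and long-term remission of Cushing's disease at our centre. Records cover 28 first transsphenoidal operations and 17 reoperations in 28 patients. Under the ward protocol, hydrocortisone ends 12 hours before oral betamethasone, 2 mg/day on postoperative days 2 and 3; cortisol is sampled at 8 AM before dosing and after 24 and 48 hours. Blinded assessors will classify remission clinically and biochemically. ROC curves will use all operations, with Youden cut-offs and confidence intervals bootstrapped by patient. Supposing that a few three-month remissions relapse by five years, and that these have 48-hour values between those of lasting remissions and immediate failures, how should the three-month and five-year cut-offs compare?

We expect the five-year cut-off to be lower than the three-month cut-off. Late relapses count as successes at three months but failures at five years, moving their intermediate cortisol values to the other side of the ideal boundary. Pooling could distort this if reoperations needed a substantially different threshold. However, after either operation betamethasone tests the same thing, whether residual tumour still drives cortisol secretion, and the same operations enter both curves, so any offset is largely shared. The expected direction therefore holds, with lasting remission requiring deeper suppression. With only a few relapses, the bootstrap intervals will probably overlap, and the two Youden estimates could even coincide.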